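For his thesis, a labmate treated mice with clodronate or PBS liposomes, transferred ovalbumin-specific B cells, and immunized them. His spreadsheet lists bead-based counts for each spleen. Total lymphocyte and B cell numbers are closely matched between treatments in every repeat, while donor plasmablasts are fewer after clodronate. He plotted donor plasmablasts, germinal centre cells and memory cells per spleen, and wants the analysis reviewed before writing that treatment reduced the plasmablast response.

His counts per spleen are appropriate. Such counts mislead when clodronate shrinks the whole B cell compartment, because the fold change in a subset's number equals the fold change in total B cells multiplied by the fold change in its frequency. General loss can then pass for failed priming, and subsets need expressing relative to B cells in the same spleen. Here the totals match, so the first factor is about one and there is nothing to remove.

He can finish in the ordinary way.

1. He should apply consistent gates for live single cells, the donor marker and each subset. CD138-positive cells with reduced CD19 must stay in, or he will discard plasmablasts.

2. He should confirm the arithmetic. Cells per spleen equal subset events ÷ bead events × beads added, divided by the fraction of the spleen in the tube.

3. He should compare log-transformed counts between treatments, entering experiment as a block, and report fold changes with confidence intervals.

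4. He should work out what percentage of donor cells each subset makes up. A smaller plasmablast share would support calling the defect selective, whereas an unchanged mixture would suggest that donor cells declined together.

5. He should draw one point per animal and place total B cell numbers and donor composition beside the main graph, so readers can see why counts suffice.

Laboratories disagree about how clodronate affects B cell numbers, and the evidence is slight, so he should look at the totals again in any new cohort. For the present mice, he already has that answer. Provided the statistical comparison supports the drop, he can write that clodronate treatment reduced the donor plasmablast response to this immunogen.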